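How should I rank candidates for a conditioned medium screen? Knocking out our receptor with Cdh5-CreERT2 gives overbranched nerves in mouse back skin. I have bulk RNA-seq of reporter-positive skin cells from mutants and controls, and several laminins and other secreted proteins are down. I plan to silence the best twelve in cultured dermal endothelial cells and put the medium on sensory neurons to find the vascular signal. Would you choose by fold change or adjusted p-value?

Neither ranking helps until you know which cells to culture. Perineurial cells around nerve bundles express VE-cadherin and recombine with your driver, so they are probably in your RNA samples. Receptor loss there can lower laminin and increase branching. That evidence is slim and specific to Alk1, but an endothelial screen could miss your mechanism entirely.

Check confocal planes for reporter-positive, CD31-negative sheaths around thick axon bundles. Then profile reporter-sorted cells individually, identifying perineurium by Krt19, Slc2a1, Itgb4 and Perp without Pecam1. See which populations lose the receptor and your candidates. If only endothelium expresses and loses the receptor, proceed.

If perineurium does too, delete it with Krt19-CreERT, which spares skin vessels, before funding the screen. Compare branch points per labeled nerve against reporter-bearing controls at the same hair cycle stage, and check the follicles, which also recombine. Overbranching would point your screen toward perineurium. A negative result may reflect sparse deletion, so favoring endothelium needs a driver verified to spare the sheath. For now, your phenotype belongs to Cdh5-expressing cells.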